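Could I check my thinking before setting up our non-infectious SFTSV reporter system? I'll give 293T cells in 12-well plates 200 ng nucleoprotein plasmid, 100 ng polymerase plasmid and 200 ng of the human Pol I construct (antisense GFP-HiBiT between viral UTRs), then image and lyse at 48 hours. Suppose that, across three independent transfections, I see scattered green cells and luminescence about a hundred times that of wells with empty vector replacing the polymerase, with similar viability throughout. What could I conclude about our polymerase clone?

You could conclude that your clone makes a functional polymerase that transcribes the minigenome in these cells. Might host enzymes be making reporter straight from the plasmid? The Pol I transcript is antisense and can't be translated into it, though cryptic transcription could give a little signal. But your empty-vector wells contain the same reporter plasmid, so they already measure that leak, and it comes to only about 1% of your signal. Similar viability and three independent transfections make the comparison convincing. Scattered green cells are what I'd expect, too, since each needs all three plasmids and successful ribonucleoprotein assembly. I'd go ahead and use the clone.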